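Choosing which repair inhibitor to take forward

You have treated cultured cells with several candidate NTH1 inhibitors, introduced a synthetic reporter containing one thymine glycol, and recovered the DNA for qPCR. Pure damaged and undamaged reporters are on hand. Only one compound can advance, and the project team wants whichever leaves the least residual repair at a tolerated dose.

The usual design places primers on either side of the lesion, but read-through creates a floor of several percent apparent repair, making strong inhibitors look alike. Lower it with a primer whose penultimate A faces the lesion and whose tip lies one nucleotide beyond. Use non-proofreading Taq for approximately five to six cycles of discrimination, as proofreading leaves around one. Sequence dependence is poorly known, so check endpoints −1 through +2 on the pure reporters. Rank compounds by (f − b)/(1 − b), where f is apparent repair and b is the untreated damaged reporter's value.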